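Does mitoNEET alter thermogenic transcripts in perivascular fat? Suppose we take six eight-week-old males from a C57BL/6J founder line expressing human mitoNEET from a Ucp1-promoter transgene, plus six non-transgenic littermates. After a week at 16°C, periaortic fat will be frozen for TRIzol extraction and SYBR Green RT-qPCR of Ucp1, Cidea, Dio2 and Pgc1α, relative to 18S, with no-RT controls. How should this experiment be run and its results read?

The first question is whether one mouse supplies enough material. Thoracic periaortic fat amounts to roughly 5–15 mg, and at a rough yield of 0.5–1 µg of RNA per milligram it should provide several micrograms. Reverse transcription needs only about 0.5 µg, enough for all five assays, so pooling is unnecessary. One millilitre of TRIzol is ample, provided the floating lipid is removed before phase separation.

The reference is far more abundant than the targets. As a rough guide, 18S may cross threshold at 8–12 cycles, against the high teens for Ucp1 and the twenties for the others. Too early a signal distorts baseline subtraction, but a further hundredfold dilution delays it by about 6.6 cycles. Reverse transcription must include random primers, because 18S lacks a poly(A) tail.

Cold exposure might also drive both genotypes to a transcriptional ceiling. However, 16°C is a moderate stimulus, demanding roughly twice thermoneutral heat production, compared with threefold or more at 4°C, so room for a difference should remain. Dio2 and Pgc1α respond within hours and may partly subside, meaning that one week measures the acclimated state.

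The experiment is sound as planned. The same thoracic segment should be dissected from each mouse at the same time of day, freed of aortic wall and frozen promptly. Primers should span exon junctions, with the Ucp1 pair in coding sequence absent from the transgene, and human mitoNEET expression should be confirmed. With similar amplification efficiencies, stable 18S and clean no-RT controls, ΔΔCt gives the fold change against littermates, one cycle corresponding to about twofold. A coordinated rise or fall would show altered thermogenic transcripts in this line at 16°C, while unchanged values would argue against a large effect. Heat output itself would need separate measurement.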